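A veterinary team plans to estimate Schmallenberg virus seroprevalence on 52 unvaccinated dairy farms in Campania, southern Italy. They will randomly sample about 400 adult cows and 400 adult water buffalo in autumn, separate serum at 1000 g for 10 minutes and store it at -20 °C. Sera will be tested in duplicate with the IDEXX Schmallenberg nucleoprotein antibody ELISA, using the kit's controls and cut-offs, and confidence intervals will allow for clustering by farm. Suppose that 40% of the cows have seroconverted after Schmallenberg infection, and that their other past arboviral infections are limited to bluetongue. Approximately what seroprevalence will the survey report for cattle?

Let's start with what makes a well change colour. The plate carries Schmallenberg nucleoprotein, and the signal reports serum antibody bound to it. We are therefore counting cows with antibodies that recognise that protein, whenever they were infected.

What else could bind? Nucleoprotein is fairly conserved among Simbu serogroup viruses, so antibodies to Akabane or Shuni could give positives. To lift 40% to 50%, they would have to make one in six of the otherwise negative cows react. But we are told that the only other arboviral exposure is bluetongue, an unrelated orbivirus whose antibodies should not recognise this antigen. The cows are also unvaccinated and too old for maternal antibody. If Schmallenberg had never reached these farms, we would expect only the kit's false positives, roughly a few percent at most.

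Could we be missing real positives? Antibodies generally persist for years in cattle, although some wane below the cut-off, and ordinary serum separation and storage at -20 °C preserve IgG well. Let's use rough illustrative values of 95% sensitivity and 99% specificity. We get 38% from true positives and 0.6% from false positives, or about 39%. Even 90% sensitivity gives about 37%, so plausible assay error shifts the answer by only a few points. How well the kit performs in buffalo does not affect the separate cattle estimate.

We should expect the survey to report about 40% for cattle, or roughly 160 of the 400 cows, perhaps slightly fewer. The 95% confidence interval would be about five percentage points either way for independent animals, and clustering by farm will probably widen it to roughly seven to nine points either way.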